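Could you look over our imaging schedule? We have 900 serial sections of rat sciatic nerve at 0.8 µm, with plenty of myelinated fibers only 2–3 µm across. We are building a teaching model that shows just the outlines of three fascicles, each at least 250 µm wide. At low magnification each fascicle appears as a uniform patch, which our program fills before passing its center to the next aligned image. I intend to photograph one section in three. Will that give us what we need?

Taking every third section is the usual economy, and its flaw appears when the program must follow individual axons narrower than about 4 µm. Slight shifts put the transferred seed outside such small interiors. Failures become so much more frequent that you make more corrections overall, despite having fewer images.

Your nerve contains those fibers, but the objects you are following are whole fascicles. A seed near the center of a patch 250 µm wide will stay in that patch after a shift of a few micrometers. It does not matter which axon lies beneath it, so your schedule is fine.

Photograph every third section to obtain 300 images at 2.4 µm spacing. Align them, place one seed centrally in each fascicle, and propagate the fills. Scroll through the overlays to confirm that each outline follows the fascicle boundary, and correct any that spill into surrounding tissue. Then build the surfaces, entering 2.4 µm as the distance between images so that the model has the right length.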